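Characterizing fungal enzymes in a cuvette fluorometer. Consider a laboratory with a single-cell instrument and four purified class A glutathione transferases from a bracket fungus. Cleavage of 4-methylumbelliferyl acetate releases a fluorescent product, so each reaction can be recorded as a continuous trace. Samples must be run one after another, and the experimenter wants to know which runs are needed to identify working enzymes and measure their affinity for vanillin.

The tempting economy is to assay only with glutathione (GSH) and regard anything seen without it as background. However, these enzymes can cleave the ester slowly on their own. GSH speeds some isoforms, sometimes a hundredfold or more, and leaves others undetectable, probably because the ester's site overlaps its own. Each enzyme therefore needs two independent verdicts.

1. Prepare cuvettes containing 2 µM enzyme and 200 µM ester in 30 mM Tris-HCl, pH 8.0, one without GSH and one with 5 mM. Run an enzyme-free blank for each, since GSH also attacks the ester.

2. Excite at 355 nm and record at 460 nm every minute for an hour. Without GSH, expect only a few to a few tens of micromolar product. Nanomolar enzyme may show nothing.

3. Count the enzyme as active if either initial slope clearly exceeds its own blank.

4. Test a mock purification for host esterase, and use product standards to confirm more than one turnover per enzyme. If GSH abolishes the signal, titrate it to separate true suppression from masking by a higher blank.

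5. Fit kcat and Km in both conditions over 10–800 µM ester. GSH can raise both, concealing its effect at a single concentration.

6. Omit GSH for binding measurements. Vary ester (S) up to 500 µM and vanillin (I) up to 10 mM, checking for signal loss against product standards. Obtain Ki by comparing the competitive fit, v = Vmax·S/[Km(1 + I/Ki) + S], with the noncompetitive fit, v = Vmax·S/[(1 + I/Ki)(Km + S)].

7. If GSH does not compete with the ester, the reaction may report on another site. Try displacing 8-anilino-1-naphthalenesulfonate from 3 µM protein (excitation 385 nm, emission 475 nm), first confirming that GSH displaces it. Some isoforms suit neither probe.

Support comes from few species and one GSH concentration, and site overlap is inferred from kinetics. Other classes or esters may require GSH.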